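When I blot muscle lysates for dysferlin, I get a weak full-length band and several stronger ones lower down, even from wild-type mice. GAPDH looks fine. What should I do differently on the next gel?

Change the lysate preparation first, because this is most likely proteolysis. Dysferlin is readily cleaved by calpains, and GAPDH can look fine in a degraded sample.

- Make fresh lysate from promptly snap-frozen muscle. Pulverise it frozen and homogenise in ice-cold RIPA with fresh protease inhibitors, including leupeptin or E-64, and 5 mM EDTA or EGTA. Freeze single-use aliquots.
- Heat in reducing sample buffer at 70°C for ten minutes, since boiling can aggregate large membrane proteins.
- Run 20 to 30 µg on a 3 to 8% Tris-acetate or 6% gel.
- Wet transfer to PVDF overnight at about 30 V in the cold, with 10% methanol and up to 0.05% SDS. At about 237 kDa, dysferlin transfers much less readily than its fragments. Stain the gel afterwards to see what stayed behind.

Run old and fresh lysates side by side. A shift towards full length in the fresh one confirms degradation. If nothing changes, try homogenising directly in SDS buffer and test specificity with dysferlin-null muscle or a second antibody. If your primary is a mouse monoclonal such as Hamlet, include a secondary-only strip, because endogenous mouse IgG gives strong bands near 50 and 25 kDa.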